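I would have read "no plaques at day seven" as "no survivors", and been wrong. Toxoplasma with faulty mitochondrial DNA repair can withstand atovaquone while taking nearly two weeks to clear visible patches in host cells.

My other reading concerned mice with poor uterine glands and sluggish progesterone signalling. An implantation signal given on day four fails, but on day five it can succeed, because the uterus is ready late. Both apparent failures come from keeping the normal appointment.

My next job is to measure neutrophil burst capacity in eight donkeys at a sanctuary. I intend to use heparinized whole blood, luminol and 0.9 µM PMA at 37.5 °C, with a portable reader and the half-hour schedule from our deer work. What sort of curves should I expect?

Again, an unfamiliar subject is being timed by a familiar one, so lateness could pass for inability. My half hour stands where day seven and day four stood. If donkeys are slow, I will get unfinished upward slopes and underrate their neutrophils.

I have grounds for suspicion, because horse blood in this mixture peaks at about 50–60 minutes, while deer are reported at 10–15. That delay is unexplained, so kinship cannot guarantee that donkeys share it. I will pilot three animals, reading every 5 minutes for at least the 90 minutes that horses need, and longer if the light is still climbing. A clear downturn should show where my window can safely end.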